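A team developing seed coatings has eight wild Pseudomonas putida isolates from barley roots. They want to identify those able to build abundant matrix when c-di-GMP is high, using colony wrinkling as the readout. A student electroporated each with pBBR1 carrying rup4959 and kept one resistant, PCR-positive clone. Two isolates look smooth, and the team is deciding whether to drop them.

**Do these clones justify dropping the isolates?**

No. Limited evidence suggests that electroporation rearranges this plasmid, and resistance and a PCR product can both survive the loss of cyclase activity.

**How should the construct be delivered?**

Use triparental mating with an E. coli donor and a pRK600 helper, because conjugation reportedly left it intact.

**What would show that smoothness belongs to the isolate?**

Check the recovered plasmid by digestion or sequencing, cure the clone, and reintroduce the original by mating. Score at least 50 exconjugants after 48 hours at 30°C. Continued smoothness points to the isolate's own genome.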